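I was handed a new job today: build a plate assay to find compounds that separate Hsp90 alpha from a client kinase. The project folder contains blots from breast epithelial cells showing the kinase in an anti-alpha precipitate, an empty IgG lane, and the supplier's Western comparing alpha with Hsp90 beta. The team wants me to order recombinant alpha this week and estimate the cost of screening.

The whole screen rests on alpha being the form that carries this kinase. The supplier tested denatured protein, but our beads met native protein, and the antibody might capture beta in that state. IgG would never reveal it. I could end up screening against the wrong paralog, so the order should wait for these steps.

First, I'll align the antibody's target region across the Hsp90 family and get selective detection antibodies for beta and any other plausible match.

Second, I'll probe input, IgG and precipitate for kinase, alpha and beta. The two chaperones run close together, so I need duplicate membranes. I'll look for each relative even if its input lane is blank, because beads concentrate scarce proteins.

Third comes the experiment that matters most, the same pulldown from alpha-knockout cells, with identical lysate amounts, antibody and washes. Beta in a wild-type precipitate could reflect either direct capture or mixed complexes with alpha. Removing alpha separates those explanations, whereas siRNA would leave enough to confuse them.

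Fourth, I'll compare beta in the two inputs. If it rises in the knockout, cross-capture there may look worse than it normally is.

If beta and kinase drop out of the knockout precipitate while staying in the lysate, recovery depends on alpha and I have grounds to continue. If both remain above IgG, I'll tell the team that the paralog is unresolved, with alpha still possible. I would then use another antibody validated by knockout precipitation, or compare separately tagged alpha and beta at matched expression. Pulling down the kinase and blotting for each form would give a further check.

There is too little evidence to guess how likely cross-capture is, so I need these blots. Even a favourable result won't prove direct binding, which I must test with a small protein order before costing the screen.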